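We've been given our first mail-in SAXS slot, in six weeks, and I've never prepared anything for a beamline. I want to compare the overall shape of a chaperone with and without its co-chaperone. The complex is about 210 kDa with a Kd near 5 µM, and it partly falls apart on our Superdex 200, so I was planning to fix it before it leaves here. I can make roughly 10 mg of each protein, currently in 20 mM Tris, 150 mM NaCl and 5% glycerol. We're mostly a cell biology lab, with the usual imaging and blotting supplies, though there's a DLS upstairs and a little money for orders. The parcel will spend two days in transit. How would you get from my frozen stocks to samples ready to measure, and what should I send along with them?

I would cross-link with BS3, purify the complex and request SEC-SAXS. Unfixed, it is only about 70% bound even at 10 mg/mL, assuming 1:1 binding. BS3 is worth buying because it generally preserves overall shape, whereas the 1% formaldehyde used on cells can aggregate purified proteins within minutes, inflating their apparent size.

Thaw, spin and gel-filter each protein into 20 mM HEPES pH 7.5, 150 mM NaCl and 5% glycerol, since Tris consumes BS3. Mix 10 µM chaperone with 20 µM co-chaperone, plus any required nucleotide. Try 0.25 to 2 mM fresh BS3 for 30 minutes at room temperature, then quench with 50 mM Tris. Choose the lowest dose giving a clear complex on SDS-PAGE with little above it, diluting if larger species appear.

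Scale up, collect the Superdex peak and concentrate to about 5 mg/mL. Snap-freeze 60 to 100 µL aliquots, and check a thawed one by DLS before shipping on five days' worth of dry ice.

Send each protein alone, fixed chaperone to reveal fixation artefacts, and a concentrated unfixed mixture as a fallback for a batch dilution series. Include matched buffer (typically 500 mL for SEC-SAXS), concentrations, sequences, extinction coefficients and column traces. Ask the beamline this week about volumes and safety forms, and aim to finish the pilot by week three.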